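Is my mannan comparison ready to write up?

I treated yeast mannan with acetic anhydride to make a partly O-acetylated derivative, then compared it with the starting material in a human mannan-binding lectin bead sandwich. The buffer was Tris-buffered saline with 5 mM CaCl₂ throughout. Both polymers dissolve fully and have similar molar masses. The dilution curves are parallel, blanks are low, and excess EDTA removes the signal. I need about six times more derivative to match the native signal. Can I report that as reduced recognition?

Yes, you can report it as it stands.

The occasion for distrusting 5 mM calcium is a comparison between native mannan and a carboxylated derivative, such as one made by TEMPO oxidation. That buffer can make the charged polymer look worse than it does at 30 mM or above, even when calcium greatly exceeds its carboxylates. You would then titrate both across several calcium levels to find the recoverable portion.

Your modification is O-acetylation. It turns hydroxyl groups into neutral esters and puts no carboxylates on the chain, so that reason for a calcium series is absent. Your single buffer is appropriate, and the EDTA control supports calcium-dependent binding.

Subtract the blanks, choose a signal in the unsaturated part of both curves, and divide the derivative concentration by the native concentration at that signal. Give the roughly sixfold ratio with its variation between replicates, the degree of acetylation and the buffer composition. Describe it as reduced recognition in this assay, because a sandwich combines capture with detection and does not give affinity per residue.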